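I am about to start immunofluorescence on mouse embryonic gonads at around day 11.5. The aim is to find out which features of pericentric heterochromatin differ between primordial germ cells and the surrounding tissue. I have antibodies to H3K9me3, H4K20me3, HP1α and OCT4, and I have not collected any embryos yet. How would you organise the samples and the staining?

Split your material between cryosections and fresh nuclear spreads, and plan to fix the sections twice. After ordinary fixation alone, germ cells at this age can seem to have shed marks they still possess. The surrounding tissue stains normally and gives no warning.

Start with three hours in ice-cold 4% paraformaldehyde. Once the sections are cut, thawed and washed, give them the decisive treatment, which is another 30 minutes of fixation at 37 °C. The same fixative is a reasonable choice. Rinse, block and stain with OCT4 alongside each mark, leaving out antigen retrieval. Ten minutes at room temperature will not suffice, although one such slide is worth including because the evidence from sections is still thin.

For spreads, slowly dry dissociated gonadal cells on slides coated with fixative and detergent. Compare nuclear and pericentric mean intensities under matching imaging conditions, and accept a loss only when both preparations show it. Expect both histone marks to remain, with H4K20me3 the more diminished. Treat HP1α cautiously, since post-fixation only partly rescues it and spreading can extract it.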